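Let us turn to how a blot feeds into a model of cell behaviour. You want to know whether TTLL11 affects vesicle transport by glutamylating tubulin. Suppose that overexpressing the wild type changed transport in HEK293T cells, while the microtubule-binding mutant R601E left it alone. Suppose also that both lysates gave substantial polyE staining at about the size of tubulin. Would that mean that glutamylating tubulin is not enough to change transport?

Most people would total that staining and call it tubulin, but the total includes something else. In these cells, polyE detects an unidentified band between α- and β-tubulin, and R601E keeps that band while its tubulin glutamylation drops markedly. Your supposed transport result could therefore fit a tubulin mechanism perfectly well. So spread the bands apart, find α and β with an antibody to each, and never assume that the next band below α is β. Leave the middle band out, and compare transport with the normalised α and β signals alone.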